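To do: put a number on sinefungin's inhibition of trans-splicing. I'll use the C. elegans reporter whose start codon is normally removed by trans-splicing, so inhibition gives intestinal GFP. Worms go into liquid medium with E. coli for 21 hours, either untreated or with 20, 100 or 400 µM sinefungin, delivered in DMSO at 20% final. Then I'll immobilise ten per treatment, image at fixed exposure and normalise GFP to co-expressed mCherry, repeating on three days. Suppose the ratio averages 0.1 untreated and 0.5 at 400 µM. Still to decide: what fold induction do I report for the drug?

Consider what the worm meets when it enters the well. DMSO at 20% is about 2.8 M, roughly ten times the osmolarity of ordinary worm buffer. Within minutes the animal starts losing water, and as the solvent penetrates, it disrupts membranes and proteins. Pumping and movement are likely to stop early, reducing ingestion of the drug. Worms generally tolerate around 1 to 2% DMSO, but after 21 hours at 20%, I would expect them to be dead or dying. Your untreated worms, meanwhile, have been feeding and growing.

That matters because the reporter needs a living intestine to transcribe, process and translate its RNA. A dying intestine develops autofluorescence that can enter the GFP channel, while mCherry may fall as synthesis stops and cells leak. Any survivors could also have disturbed RNA processing from the solvent alone. Normalising won't correct this, because the two channels needn't change together. Moving from 0.1 to 0.5 takes only, for example, a 2.5-fold rise in green and a halving of red, which is plausible with this much damage. Immobilising the worms for imaging would also conceal that they had already stopped moving.

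I wouldn't report a fold induction for sinefungin from this design. The arithmetic gives fivefold, but it compares drug plus a probably lethal solvent dose with neither. Adding a 20% vehicle control would expose the problem without rescuing the measurement. First check whether 20% is a slip for 2%. If it is, the worms should survive, but you still need a matched vehicle as the denominator. Otherwise, repeat with sinefungin dissolved in water, in which it is soluble, or with DMSO at 1% or less in every well. Confirm movement and pumping before immobilising, inspect both channels separately, and report the background-subtracted ratio at 400 µM divided by that of the matched vehicle.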